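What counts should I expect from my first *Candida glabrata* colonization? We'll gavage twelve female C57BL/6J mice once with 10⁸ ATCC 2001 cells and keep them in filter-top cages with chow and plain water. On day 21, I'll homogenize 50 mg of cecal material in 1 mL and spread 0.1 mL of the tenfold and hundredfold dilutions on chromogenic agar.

Best answer: You've fixed your dilutions before knowing how well a newcomer survives in an occupied habitat. Among established competitors it may stay scarce or disappear, and an insensitive assay gives the same blank for both.

Your mice keep their gut bacteria, and one colony on your tenfold plate represents 2,000 CFU/g. You could easily score colonized animals as negative and abandon a working model.

Expect roughly 10³ CFU/g if the yeast persists, but don't count on persistence. Three-week carriage without antibiotics rests on a single facility's experience. Elsewhere, mice can lose the yeast within 2–6 days at comparable doses, and nobody knows why.

Find out which happens in your room with an untreated pilot in several cages, plus separately housed saline controls. Follow stool through day 21, then plate the cecum. Include undiluted homogenate, which brings your limit to 200 CFU/g. Even then, 10³ CFU/g gives only five colonies, so use less buffer or more plates. Record the fraction positive alongside log CFU/g, and accept the model if most mice level off and stay positive, with negative controls.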